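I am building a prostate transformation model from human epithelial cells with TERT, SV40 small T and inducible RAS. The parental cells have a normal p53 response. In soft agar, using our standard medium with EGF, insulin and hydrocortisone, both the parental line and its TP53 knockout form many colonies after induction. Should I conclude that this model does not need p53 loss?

Your supplements may be letting p53-intact cells grow, hiding the knockout's advantage. Wash both lines and replate with RAS inducer, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay. Restore all three on day 3, keep feeding with inducer, and count at about three weeks. Run continuously supplemented and uninduced wells alongside, because this approach comes from one mammary system and needs checking in prostate cells. If parental colonies become scarce while knockout colonies remain plentiful, report p53 dependence after transient deprivation. If neither line grows, check viability and shorten withdrawal.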